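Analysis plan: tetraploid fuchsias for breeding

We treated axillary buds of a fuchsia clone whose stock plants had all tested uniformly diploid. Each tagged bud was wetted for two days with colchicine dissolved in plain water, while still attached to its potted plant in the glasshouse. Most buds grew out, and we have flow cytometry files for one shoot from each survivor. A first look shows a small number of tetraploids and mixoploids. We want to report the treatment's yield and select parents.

Calculate the yield directly, as the number of tetraploid shoots divided by the number of buds treated, and attach an exact 95% binomial confidence interval. Give the yield per surviving bud and the mortality alongside it. Tally mixoploids and any octoploids separately.

We considered whether a yield this low needs a background subtracted. That concern arises when excised tissue is shaken in liquid medium with solvent, which can give polyploids without an antimitotic. Such experiments need a matched solvent-only group, screened for ploidy, before the drug receives credit. Our buds stayed on intact plants and received an aqueous solution, so they underwent no excision, shaken culture or organic solvent exposure. The stock had also been checked for ploidy.

We will therefore follow the usual reading and attribute the tetraploids to the colchicine treatment, without a correction or an additional experiment. Tetraploid shoots will be propagated and retested after further growth, and those that remain stable will enter the crossing programme.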